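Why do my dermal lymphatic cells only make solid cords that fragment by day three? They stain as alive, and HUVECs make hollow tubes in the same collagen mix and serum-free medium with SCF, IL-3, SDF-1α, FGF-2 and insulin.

Most likely it's the medium. That cocktail was developed for blood endothelial cells, and dermal lymphatic cells in it mostly make cords that fall apart, possibly because they are more contractile or prone to regression. Your hollow HUVEC tubes suggest the collagen is fine.

Keep the five factors and add four drugs that oppose regression: 10 µM forskolin and 100 µM IBMX to raise cyclic AMP, 10 µM SB239063 to inhibit p38, and 10 µM tubacin to inhibit HDAC6. Include them from the first feed and renew everything at 48 hours. Look for branched, hollow tubes by 48 to 72 hours, though stability beyond that is uncertain.

To check this with your cells, compare your current medium with and without the drugs on one plate. As alternatives, include VEGF-C (100 ng/mL, overnight before embedding and then daily) alone, with 1 µM sphingosine-1-phosphate on fatty acid-free albumin to support junctions, or with 20 to 50 ng/mL PMA to promote lumens. Both the four drugs and PMA, which activates PKC broadly, may mask the signaling you want to study.

Seed about 2 million cells/mL, since sparse cords break easily. Fix at 24, 48 and 72 hours and check phalloidin-stained confocal cross sections, because narrow lumens can look solid by phase contrast. If lumens open and then collapse, the remaining problem is stability, and a 48-hour endpoint may be all you need.

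If nothing helps, suspect the cells and try passage 3 to 5 or another donor, confirming PROX1 and podoplanin. The best fallback is coculture with dermal fibroblasts in fibrin with 1 to 2% serum and VEGF-C for about a week, which is less defined but generally gives longer-lived lymphatic networks.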